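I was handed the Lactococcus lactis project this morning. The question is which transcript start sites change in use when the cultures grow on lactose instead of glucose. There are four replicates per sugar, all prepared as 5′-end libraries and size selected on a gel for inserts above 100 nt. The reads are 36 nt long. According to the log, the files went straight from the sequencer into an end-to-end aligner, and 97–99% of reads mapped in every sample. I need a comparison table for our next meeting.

I should count from these alignments as they stand and move on to the sugar comparison.

What would have stopped me? A gel can let short inserts through, and their reads carry 3′ adapter that prevents whole-read alignment. Sites yielding short products then go missing, and I would have to trim or match prefixes and examine each length separately. But that would show up as a large unmapped fraction. These reads were unprocessed, and almost all of them aligned across 36 bases under both conditions. Any adapter-related loss has to fit within the remaining 1–3%, so rescue has little to offer.

I'll therefore tally the first base of each read on its own strand. For the overview tracks, I'll divide multimapping reads equally among their best locations. For testing, I'll use unique-only counts, normalize between libraries, and fit the usual negative binomial model with sugar as the factor. After checking that replicates cluster and familiar promoters peak where expected, I'll report fold changes and adjusted p-values.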